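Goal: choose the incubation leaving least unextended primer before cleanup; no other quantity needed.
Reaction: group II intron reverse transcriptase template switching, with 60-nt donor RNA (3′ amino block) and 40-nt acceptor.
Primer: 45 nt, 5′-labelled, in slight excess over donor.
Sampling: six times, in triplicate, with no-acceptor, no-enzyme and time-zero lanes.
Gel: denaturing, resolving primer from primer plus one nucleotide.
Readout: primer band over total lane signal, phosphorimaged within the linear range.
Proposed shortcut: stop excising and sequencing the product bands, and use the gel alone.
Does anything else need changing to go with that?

Sequencing the product bands would tell me what the primer became: a donor-length copy, a true template-switch product, or something carrying extra untemplated nucleotides. The choice of incubation depends only on how much primer remains at 45 nucleotides. Every one of those products counts as extended, so their identities do not enter the calculation.

The obvious way for a gel to mislead would be for very short extensions to hide within the primer band, particularly as this enzyme can add untemplated bases. Single-nucleotide resolution rules that out. Denaturing conditions separate the primer from its RNA partner, and because only the primer is labelled, neither the donor nor the acceptor contributes signal. With one 5′ label per molecule, long and short products are weighted equally. Dividing by total lane signal corrects for loading, while imaging within the linear range keeps that fraction meaningful.

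The slight excess of primer over donor may leave a residue that never extends, so the curve could level off above zero. That residue is real unextended primer going into cleanup, and the same input ratio applies at every time, so it does not distort the ranking. Degradation could also shrink the primer band, but it would generally appear as shorter labelled material, with the time-zero and no-enzyme lanes available for comparison. Sequencing the longer products would not have guarded against that anyway.

Could primer disappear without productive switching? It could, through donor copying or side reactions, and that would matter if the aim were yield of the correct junction. Here no such claim is being made. The amino block already discourages extension from, or switching onto, the donor's 3′ end, and the no-acceptor lane shows what happens without the intended partner. Six times in triplicate should be enough to distinguish a useful decline from scatter.

Nothing else needs changing. I would drop the excision and sequencing and choose the incubation with the lowest primer fraction, taking the shortest if several are indistinguishable.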